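Molecular dating aims to tell us when a group of organisms arose. Its error bars often come from resampling one alignment of DNA sequences. With a single distant fossil for calibration, a different but equally defensible alignment or filter can put the age well outside those bars.

Brain imagers meet something similar when cleaning scans with a randomly initialised algorithm. Statistics from one run may favour a cleaning method that loses when the software is restarted. In each field, an early choice is copied into every replicate, so its influence goes uncounted.

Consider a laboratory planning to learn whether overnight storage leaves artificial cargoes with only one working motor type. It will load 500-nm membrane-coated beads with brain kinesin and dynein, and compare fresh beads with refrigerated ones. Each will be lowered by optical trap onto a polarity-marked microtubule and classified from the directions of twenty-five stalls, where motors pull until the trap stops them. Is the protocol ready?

Those twenty-five replicates also inherit an early choice, and their consistency cannot measure its effect. The landing orientation acts like the alignment or the random start. It puts less than a tenth of the surface within reach, and engaged motors and the coverslip probably hold it there. Even lipid-coated fresh beads will mostly appear to have one motor type, obscuring any loss in storage.

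The protocol needs repeated placements, each counted as one trial. After several stalls, lift the bead clear, let it tumble with the trap briefly off, and retest on the same microtubule. Record "both" once each direction appears. Before recording only one, complete six active placements if directions are evenly balanced, or fourteen if they run four to one.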